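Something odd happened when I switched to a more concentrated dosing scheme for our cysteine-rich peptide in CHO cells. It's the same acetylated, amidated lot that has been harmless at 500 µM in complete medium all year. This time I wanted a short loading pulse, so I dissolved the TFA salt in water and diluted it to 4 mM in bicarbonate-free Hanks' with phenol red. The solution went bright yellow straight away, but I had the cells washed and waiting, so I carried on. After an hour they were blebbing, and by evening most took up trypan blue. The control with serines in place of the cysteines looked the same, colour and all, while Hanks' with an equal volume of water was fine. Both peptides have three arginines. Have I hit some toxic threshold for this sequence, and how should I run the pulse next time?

This is almost certainly acid injury. Bright yellow phenol red means a pH below about 6.5, and the serine control argues against cysteine toxicity. Three arginines bring roughly 12 mM trifluoroacetate, and any accompanying free acid easily overwhelms bicarbonate-free Hanks'.

Next time, add 25 mM HEPES and adjust the final peptide solution to pH 7.3 with NaOH, checking with a microelectrode before washing the cells. Do this just before use, because cysteines oxidise faster once neutralised. Try 1, 2 and 4 mM for 15 to 60 minutes, alongside the serine peptide and 12 mM sodium trifluoroacetate.

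If that salt control is toxic, exchange to the chloride form. If only the peptides kill at neutral pH, you have found a real limit, so load for longer at 500 µM.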